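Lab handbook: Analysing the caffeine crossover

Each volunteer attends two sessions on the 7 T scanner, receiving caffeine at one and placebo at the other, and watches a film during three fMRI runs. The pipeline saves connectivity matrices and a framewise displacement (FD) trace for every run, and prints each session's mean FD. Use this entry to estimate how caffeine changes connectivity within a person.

Adjust the session contrast for several principal components of motion features. People serve as their own controls, but caffeine could change how they move without changing mean FD.

1. Record each trace's mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. These separate jolts from continuous jitter.
2. Add the wavelet variance share at 0.01–0.08 Hz, the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz, and three Hurst estimates (MATLAB's wfbmesti). These capture rhythm and persistence, which averages ignore.
3. Average within sessions, because timing features are noisy in single runs. Standardize and extract components from all sessions together, so scores are comparable.
4. Compare conditions on features and scores, then covary session differences in about five scores. Even minor components can track condition.
5. Test whether feature differences predict residual connectivity differences, using partial least squares with permutations. Add components until prediction fails, since five is unverified for this design.
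6. Report the contrast under both mean FD and component adjustment, because fuller adjustment can absorb real drug effects. Breathing and global signal changes remain possible explanations.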